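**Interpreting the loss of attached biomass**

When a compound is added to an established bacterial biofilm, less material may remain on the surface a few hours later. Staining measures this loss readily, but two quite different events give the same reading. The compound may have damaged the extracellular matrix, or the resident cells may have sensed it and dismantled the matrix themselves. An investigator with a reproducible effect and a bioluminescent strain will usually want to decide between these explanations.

The two can be separated by reversibly arresting metabolism with sodium azide. Dose is decisive. Preservative concentrations may be thirtyfold or more too low, leaving supposedly inactive cells free to respond. Day-old *Salmonella* biofilms in dilute broth require approximately 6% (w/v) for 2 hours.

Because this value rests on little evidence, each system needs calibration. Biofilms are covered with medium containing no azide or 0.5–10%, and light output is recorded at 15-minute intervals, ideally overnight. The least exposure giving sustained background readings becomes the pretreatment.

Pretreated biofilms then receive compound or vehicle, with azide either maintained or withdrawn, while a parallel plate verifies suppression. After 2 and 4 hours, blank-corrected crystal violet absorbance is expressed as a percentage of the matched vehicle value. Azide alone should leave biomass unchanged. Withdrawal provides the essential control, since dispersal that disappears under arrest and then returns indicates dependence on active cells. Dispersal during confirmed arrest suggests independence.

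These quantities are potentially fatal. Azide must be weighed in a fume hood and rinsed away before acid is used.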